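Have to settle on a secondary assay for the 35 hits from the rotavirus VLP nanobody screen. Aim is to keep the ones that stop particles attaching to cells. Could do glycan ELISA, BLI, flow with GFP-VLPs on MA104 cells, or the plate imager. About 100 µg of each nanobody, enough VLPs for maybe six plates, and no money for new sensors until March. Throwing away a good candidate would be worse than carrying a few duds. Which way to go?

Go with flow on MA104 cells, because it measures attachment directly. Glycan ELISA could miss blockers of other interactions, and BLI uses sensors mostly to tell you about binding. The imager is a good substitute if detaching the cells spoils the signal. All this assumes your VLPs carry VP4, since 2/6 or 2/6/7 particles lack the attachment spike.

Use the first plate to find a subsaturating VLP dose with a clear signal. Then test all 35 at about 1 µM and 100 nM in duplicate, which takes two plates and under 5 µg of each nanobody in 50 µL wells. Premix for an hour, add to about 100,000 EDTA-detached cells for an hour on ice, wash twice and read median GFP in live singlets. Put cells alone, VLPs alone, an irrelevant nanobody and a known blocker or neutralizing serum on each plate.

Keep anything giving roughly 30% inhibition at either dose, or less if your controls are tight, and retest borderline cases. Hold on to any that increase the signal too, as they may be aggregating particles.

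That leaves three plates for repeats and dose responses. I'd spend one retesting the negatives at 1 µM, binding for 20 minutes at 37°C and reading total GFP without stripping. Rotavirus attaches in stages, so ice could miss a blocker of firmer binding in the warm, though that isn't established for these VLPs. Keep any that inhibit there. Before discarding negatives, remember that weak monomers can become good blockers as dimers, so keep those clones in the freezer.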